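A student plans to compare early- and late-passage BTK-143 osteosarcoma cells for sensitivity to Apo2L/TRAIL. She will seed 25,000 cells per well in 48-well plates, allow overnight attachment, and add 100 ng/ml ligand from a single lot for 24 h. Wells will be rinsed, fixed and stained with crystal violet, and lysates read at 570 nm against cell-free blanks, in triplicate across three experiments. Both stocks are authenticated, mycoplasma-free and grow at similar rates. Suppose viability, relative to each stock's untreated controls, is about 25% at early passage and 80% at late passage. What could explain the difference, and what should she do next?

The obvious reading is that the cells have become resistant to Apo2L/TRAIL during culture. Treatment reduces the stained population by about 75% at early passage but only 20% at late passage, which suggests that a resistant subpopulation has taken over or that gene expression has drifted. The change could lie at the surface, with less DR4 or DR5 or more of the decoy receptors DcR1 and DcR2. It could also lie inside the cell, with less caspase-8 or more c-FLIP, Bcl-xL or XIAP.

What could undo this reading is that crystal violet measures attached cell mass, so differences in growth or attachment can pass for differences in killing. However, the stocks are seeded equally, grow at similar rates and are each compared with their own untreated wells, which receive the same rinses. A modest difference in growth over 24 hours could not plausibly open a gap of 55 percentage points. The single ligand lot, authentication and mycoplasma testing deal with the other usual explanations.

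Her next step should be a side-by-side dose-response experiment, from roughly 1 to 1,000 ng/ml, to learn whether the late cells need more ligand or resist even high doses. Annexin V staining and protection by a pan-caspase inhibitor would establish that the cell loss is apoptotic. She should then compare the four surface receptors by flow cytometry and blot for c-FLIP and cleavage of caspase-8, Bid and caspase-3. Weak caspase-8 cleavage would point to the receptors or their signalling complex, whereas normal cleavage would point downstream. Any candidate can then be blocked, knocked down or restored to see whether sensitivity returns.

The straightforward interpretation holds: the late-passage stock is substantially less sensitive to Apo2L/TRAIL, and the task now is to find the mechanism.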